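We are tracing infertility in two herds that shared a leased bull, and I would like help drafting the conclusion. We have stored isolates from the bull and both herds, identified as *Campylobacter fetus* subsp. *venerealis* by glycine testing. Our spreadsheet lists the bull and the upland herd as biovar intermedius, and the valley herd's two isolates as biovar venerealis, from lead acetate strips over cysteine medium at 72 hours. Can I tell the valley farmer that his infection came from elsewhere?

You cannot say that yet, because the difference between herds rests on two early negatives. Expect about one intermedius isolate in five to leave the strip white at 72 hours. Both herds could have the same biovar.

1. Notify both farmers of the infection now, as either biovar causes the disease.
2. Verify the subspecies, which glycine tolerance can get wrong. Require both nahE and ISCfe1 by PCR, since subsp. *fetus* usually produces H₂S and ISCfe1 also occurs in *C. hyointestinalis*. Use ISC2 primers, or at least use them to retest nahE-positive isolates that older ISCfe1 primers miss.
3. Repeat the cysteine cultures with strips, microaerobically at 37 °C in a sealed container. Add known strains of each biovar, plus uninoculated medium to reveal contamination.
4. Above all, follow the 72-hour reading with another on day five, which recovers most slow producers. Score blackening on either day as intermedius. Good growth does not make an early negative final.
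5. Run L-cysteine transporter PCR on persistent negatives, or immediately if time is short. A 714 bp band identifies intermedius and a 310 bp band identifies venerealis. Let an intermedius band outweigh a white strip, but show both.
6. Put the method and incubation time in the spreadsheet, marking five-day negatives without PCR as presumptive.

To gauge the present doubt, calculate pm/(pm + 1 − p), the probability that a negative is intermedius if there are no false positives. If the local intermedius share p were 0.8 and the miss rate m were 0.2, it would be about 44%. The five-day reading is only lightly validated, so estimate both inputs from your own strips and PCR.

If the valley isolates prove to be intermedius, your argument for a separate source disappears, although matching biovars would not prove transmission. If PCR confirms venerealis, another source is worth investigating.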